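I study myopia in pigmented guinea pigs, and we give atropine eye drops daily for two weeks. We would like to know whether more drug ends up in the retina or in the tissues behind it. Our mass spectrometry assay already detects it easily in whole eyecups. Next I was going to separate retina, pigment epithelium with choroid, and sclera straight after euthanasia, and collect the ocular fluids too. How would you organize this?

Atropine binds melanin, so a little pigment clinging to freshly peeled retina could supply much of its apparent drug content. I would firm the layers with brief fixation. The procedure comes from orally dosed rats and has limited validation, so both your species and your route need a pilot.

Aspirate and freeze aqueous and vitreous before taking out the eye. Trim the globe and submerge it in 10% neutral buffered formalin at room temperature. Rat eyes take 2 mL and 90 minutes, but yours will need more volume and perhaps a different time. Blot it, remove the front and lens, and cut the cup into quarters. Clear the vitreous, release the retina at the optic nerve and ora serrata, and discard badly speckled pieces. Then strip the pigmented layer from the sclera, which may read high from leftover pigment.

In the pilot, examine sections to find a time that separates the layers without brittleness. Also dose both eyes equally, fix only one, and compare their intact posterior walls. Losses can be surprisingly small in pigmented tissue, though matching totals cannot rule out redistribution. Use fresh eyes if corneal levels become your priority.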